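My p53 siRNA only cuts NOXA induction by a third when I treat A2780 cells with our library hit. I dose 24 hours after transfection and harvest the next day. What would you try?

I'd first suspect incomplete knockdown, since 24 hours is early and your compound may stabilize whatever p53 is still being made. Reverse transfect with two independent siRNAs at 10 to 20 nM, dose at 48 hours, and harvest 8 and 24 hours later. Include non-targeting siRNA, and run 10 µM nutlin-3a alongside your hit. Blot p53 in the treated samples, and measure p21 and MDM2 mRNA as well as NOXA.

If nutlin still induces p21 and MDM2 well, the knockdown is inadequate. Optimize delivery, or move to a TP53 CRISPR knockout pool.

If the nutlin response disappears but your hit still induces NOXA, much of the effect is probably p53-independent, which is common for this gene. The leading candidate is the integrated stress response through ATF4 and ATF3. Check ATF4 protein and CHOP mRNA, then try 200 nM ISRIB or ATF4 siRNA, alone and with p53 knockdown. If you're measuring only NOXA protein and the mRNA proves flat, look for proteasome inhibition by blotting for ubiquitin conjugates.

Include a lower dose of the hit too, since general stress can swamp a p53 component. Express everything relative to vehicle-treated non-targeting cells, because knockdown can lower basal NOXA, and normalizing each arm to its own vehicle can hide a substantial reduction.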